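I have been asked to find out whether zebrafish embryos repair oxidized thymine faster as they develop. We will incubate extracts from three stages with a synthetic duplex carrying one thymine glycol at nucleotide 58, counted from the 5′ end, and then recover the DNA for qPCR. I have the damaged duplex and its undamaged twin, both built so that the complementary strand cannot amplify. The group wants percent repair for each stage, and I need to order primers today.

My instinct is to flank the damage, but Taq copies through thymine glycol often enough to make untouched DNA look several percent repaired. That could hide a weak extract's activity.

I should instead cover the lesion and end the primer one nucleotide past it. That puts a penultimate A opposite 58 and the 3′ base opposite 57. This placement strengthens the block, so I can expect damaged DNA to lag by roughly five or six cycles. I also need non-proofreading Taq, since our proofreading mix would leave only about one cycle.

The best endpoint may depend on sequence. I will order primers ending from one base before the lesion to two past it, try them on both pure duplexes, and keep the widest gap that leaves the control amplifying efficiently.

Each sample also needs a lesion-free reference amplicon on the same strand. I will take test Ct minus reference Ct, subtract the undamaged control's difference, and call that ΔΔCt. Assuming near-perfect doubling, f = 2^(−ΔΔCt). Percent repair is 100 × (f − b)/(1 − b), where b is f for untreated damaged duplex.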